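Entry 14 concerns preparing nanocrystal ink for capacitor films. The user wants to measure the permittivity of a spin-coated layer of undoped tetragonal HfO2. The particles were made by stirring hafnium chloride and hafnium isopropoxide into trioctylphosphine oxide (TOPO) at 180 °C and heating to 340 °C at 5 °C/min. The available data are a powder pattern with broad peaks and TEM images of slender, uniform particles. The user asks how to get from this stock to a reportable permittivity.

Slender particles arise when hafnia grows along one axis, which probably begins as the flask climbs from 200 to 340 °C. This ramp gives monoclinic rods, so the film would yield a permittivity for the wrong phase. Remake the stock by adding the precursors to fully heated solvent.

1. Premix 0.64 g of HfCl4 and 0.95 g of hafnium isopropoxide isopropanol adduct in a glovebox, and seal them in a transfer vessel.
2. Bring 10 g of degassed TOPO alone to 340 °C under argon. Using 390 °C gives slightly smaller dots that are still tetragonal.
3. Tip in all the powder against an argon counterflow, stirring vigorously. Use a hood and shield, because flammable, corrosive vapors can evolve quickly.
4. Hold for two hours initially, cool to about 80 °C, and wash with acetone.

Before coating, confirm the phase by diffraction and look for an aspect ratio near 1.3. Whether the phase survives film processing is untested, so repeat the diffraction after ligand removal and annealing, and only then assign the permittivity.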